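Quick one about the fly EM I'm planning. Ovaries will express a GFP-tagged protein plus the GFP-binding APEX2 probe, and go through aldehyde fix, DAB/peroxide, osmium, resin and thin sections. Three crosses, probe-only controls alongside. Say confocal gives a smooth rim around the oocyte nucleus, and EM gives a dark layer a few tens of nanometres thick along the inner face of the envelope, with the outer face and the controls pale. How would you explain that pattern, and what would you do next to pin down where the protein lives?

The smooth confocal rim places the protein at the envelope, and the pale probe-only controls show that the EM deposit depends on the GFP tag. Could the DAB product have drifted enough to mislead you about the side? It polymerizes and precipitates close to the enzyme in fixed tissue, typically spreading by roughly tens of nanometres, and it crosses membranes poorly. To give your pattern from an outer-face source, it would have to pass two membranes or the pores while leaving its origin pale. Spread can thicken the layer, but it would not plausibly move it all inside.

The pattern therefore indicates a protein whose tag faces the nucleoplasm, at the inner nuclear membrane or the underlying lamina. To separate those, check the sequence for a transmembrane segment or CaaX motif, compare its position with lamin Dm0 by super-resolution imaging, and test whether it stays with membranes after carbonate or urea extraction. Retention would favour an integral inner membrane protein, while release would favour a lamina or other peripheral protein.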